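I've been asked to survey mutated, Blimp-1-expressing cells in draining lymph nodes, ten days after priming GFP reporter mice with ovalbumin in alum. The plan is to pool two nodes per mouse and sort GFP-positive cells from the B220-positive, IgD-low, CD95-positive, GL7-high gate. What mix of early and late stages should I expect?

Admission depends on resembling the typical cell, and such rules undercount real cases at the margins. Electrophysiologists who require large currents would probably reject many sound recordings from very small cells for that reason.

My requirement is GL7. In spleen, germinal center cells appear to lose it as Blimp-1 increases. I therefore suspect that I'd see too many early cells and underestimate differentiation, though lymph nodes and this antigen need checking.

I'll leave GL7 open and plot it against GFP. The spleen rule for cells with little GL7 is to keep the bright ones, which are mutated, and discard the dim ones, which are mostly germline. I'll sequence a few of each, using follicular cells for background, and add the bright fraction to my sort if most of its cells exceed that background.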